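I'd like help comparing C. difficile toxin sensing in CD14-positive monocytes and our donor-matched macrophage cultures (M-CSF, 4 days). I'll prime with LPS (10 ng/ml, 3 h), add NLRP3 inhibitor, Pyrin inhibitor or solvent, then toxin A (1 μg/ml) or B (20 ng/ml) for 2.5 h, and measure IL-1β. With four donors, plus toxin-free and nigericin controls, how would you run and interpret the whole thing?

Both toxins glucosylate Rho GTPases, and losing RhoA activity releases the brake on Pyrin. LPS supplies pro-IL-1β and primes NLRP3. Which sensor responds depends on the cell's state, so the inhibitor pattern tells you more than the absolute amount of cytokine.

Four days in M-CSF is on the short side, and Pyrin responsiveness can change during differentiation. However, the cells should already be macrophage-like, and you are directly measuring their response against the same donors' monocytes. Residual monocyte character would most likely narrow a difference. Keep the four days and state the culture period when reporting.

Plate equal cell numbers in the same assay medium, running monocytes fresh and macrophages on day four with the same reagent lots. Prime for 3 hours, add inhibitor or matched solvent for about 30 minutes, then add toxin, buffer or nigericin (roughly 10 μM) without washing. Run every combination in triplicate and collect cleared supernatants at 2.5 hours. Average the wells and make paired comparisons with donor as the replicate, showing all four individually.

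Compare each response with its own LPS-only baseline, since monocytes release some IL-1β with LPS alone. Nigericin should be blocked by the NLRP3 inhibitor and largely spared by the Pyrin inhibitor. A toxin response blocked only by the Pyrin inhibitor then indicates Pyrin, and one blocked only by the NLRP3 inhibitor indicates NLRP3. Partial inhibition by each suggests that both contribute. No toxin response alongside a good nigericin response means that the cells are competent but do not mount an inflammasome response to that toxin under these conditions.

I would expect Pyrin-dependent responses to both toxins in monocytes. If the macrophages consistently lose a response or switch inhibitor sensitivity, you can conclude that they sense that toxin differently.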